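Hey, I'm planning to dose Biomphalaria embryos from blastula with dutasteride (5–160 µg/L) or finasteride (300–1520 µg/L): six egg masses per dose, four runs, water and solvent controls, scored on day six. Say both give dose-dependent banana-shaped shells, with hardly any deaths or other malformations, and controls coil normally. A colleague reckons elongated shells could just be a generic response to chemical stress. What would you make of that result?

I'd read that as a real, fairly specific disruption of shell development by these drugs. Generic stress is a poor explanation for it.

Snail embryos that are simply being poisoned usually show a mixture of delay, arrest, swelling, assorted malformations and death, all increasing with dose. For your colleague to be right, I'd expect the elongated shells to turn up as part of that mixture. You would instead have one distinctive change in otherwise healthy embryos, increasing with dose, from two drugs that inhibit the same enzyme. Normal coiling in the solvent controls excludes the vehicle, and dutasteride working at lower concentrations fits its greater potency against mammalian 5α-reductase.

That makes a snail 5α-reductase-like enzyme the leading candidate, although the shell shape alone doesn't identify the target or imply that snails use androgens as we do. I'd report the coiling defect with an EC50 for each drug, treating the egg mass as the replicate and accounting for run, and then look at whether that enzyme is expressed in the shell-forming tissue.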